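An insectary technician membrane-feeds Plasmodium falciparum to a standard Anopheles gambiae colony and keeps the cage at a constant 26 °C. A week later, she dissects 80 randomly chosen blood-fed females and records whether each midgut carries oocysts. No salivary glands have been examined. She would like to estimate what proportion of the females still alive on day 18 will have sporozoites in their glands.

Oocyst prevalence overstates later gland infection when established infections fail, as they often do above 28 °C and possibly near the cold limit. This cage stays at 26 °C, where nearly all oocyst-positive mosquitoes of this pairing become gland-positive. The ordinary estimate is therefore appropriate.

A surviving female has gland sporozoites if she developed oocysts, if that infection was destined to succeed, and if enough time has passed. Call the first probability O. The second is approximately one at this temperature. For the third, median incubation is about 111/(26 − 16), or 11 days, so development should be essentially complete by day 18. The product reduces to O.

Each sampled midgut is then a yes-or-no observation of the quantity she wants. If x of the 80 are positive, x follows a binomial distribution and the estimate is p = x/80. Its standard error is √[p(1 − p)/80], and a Wilson interval gives suitable confidence limits.

She can report that proportion directly as the expected gland-positive share of survivors.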